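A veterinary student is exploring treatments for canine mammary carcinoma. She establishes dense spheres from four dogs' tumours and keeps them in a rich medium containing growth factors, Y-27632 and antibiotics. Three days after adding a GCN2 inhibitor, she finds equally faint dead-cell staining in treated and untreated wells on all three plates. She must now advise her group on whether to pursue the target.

Calling these tumours resistant would credit them with survival that the medium may have supplied on every plate.

**1. Which ingredient needs investigating, and why?**

Y-27632 is added to keep cells alive, and it can cancel the central death that follows GCN2 inhibition in human colon spheres. Evidence is sparse and differs among laboratories, so she must test for this in dogs.

**2. How should she repeat the assay?**

She should wash established spheres and cross drug or vehicle with Y-27632 present or absent, confirming that withdrawal preserves health, size and compactness. After 72 hours, she measures core and rim fluorescence as integrated density − (area × mean background). Death above the corresponding vehicle only without Y-27632 shows masking. Added starvation is unnecessary because dense spheres develop nutrient gradients.

**3. What if they still survive?**

She should determine TP53 status, as its loss seems to permit escape, and confirm that a responsive wild-type spheroid control shows killing. Blocked ATF4 induction during starvation would show that the drug works in canine cells. Glutamine deprivation offers only exploratory evidence, given conflicting reports of killing and rescue.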